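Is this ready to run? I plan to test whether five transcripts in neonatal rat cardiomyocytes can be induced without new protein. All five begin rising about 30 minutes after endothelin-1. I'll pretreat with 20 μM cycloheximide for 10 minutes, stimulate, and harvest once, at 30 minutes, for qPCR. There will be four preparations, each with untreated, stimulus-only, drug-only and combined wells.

**Best answer:** The familiar objection is that cycloheximide induces some genes by itself, but your drug-only wells will measure that.

A single harvest can also mislead when an initial effect has time to wear away. Silenced yeast chromatin, for instance, blocks an introduced polymerase strongly at first but leaks with prolonged exposure. Likewise, some cardiomyocyte transcripts inhibited by 20–80% at 1 h look resistant by 2 h, probably through drug-driven accumulation, and get mistaken for immediate early transcripts.

That error needs an interval between the start of induction and the measurement. You are harvesting as these five first rise, so there is no earlier phase of induction to overlook.

Run it as written. Confirm significant induction by endothelin-1, then calculate the fraction lost with cycloheximide on a linear scale, allowing for the drug-only effect. Inhibition below 20% at this first rise supports an immediate early call.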